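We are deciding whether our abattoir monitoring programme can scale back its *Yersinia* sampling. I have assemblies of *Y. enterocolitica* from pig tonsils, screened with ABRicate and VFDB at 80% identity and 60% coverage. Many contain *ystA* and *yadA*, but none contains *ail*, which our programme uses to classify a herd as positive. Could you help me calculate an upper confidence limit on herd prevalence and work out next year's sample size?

Finding *ystA* and the plasmid gene *yadA* without *ail* is the warning sign. Those markers typically belong to biotypes 2–5, which also carry *ail*. Your screen can miss it in every *Y. enterocolitica* carrier while detecting other genes, so a confidence limit around zero could justify cutting surveillance where carriage is common. Settle the calls first.

1. Look up which species supplied *ail* in your installed VFDB. A divergent reference is the likely explanation, though that is untested and versions may differ.

2. Run a known *Y. enterocolitica* carrier, such as a confirmed biotype 4 genome, with identical settings. This is the decisive check, since a miss voids your negatives. Do not substitute *Y. pseudotuberculosis*, whose *ail* can be detected regardless.

3. Annotate all assemblies with Bakta and extract the candidates. Annotation can recover the copies this screen misses. Searching with a same-species reference is another option.

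4. Align the candidates to *Y. enterocolitica ail*, because relatives such as OmpX may be labelled similarly. Set cutoffs that distinguish known carriers from non-carriers, instead of just relaxing them.

5. Compare the calls with sequence types and other markers. Expect *ail* alongside *ystA*, allowing for plasmid loss in culture. Biotype 1A usually has *ystB* instead, but occasionally carries *ail*, and its clinical role is unsettled. Thus *ail* alone establishes neither biotype nor harmlessness.

6. Reclassify the herds using the confirmed calls. Divide positive herds by sampled herds, calculate a binomial confidence interval, and base next year's sample size on that estimate. Report the methods, database version, thresholds and control results alongside it.

Meanwhile, tell the programme that the screen can miss this gene in this species and that prevalence is not yet known. Keep the current sampling in place.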